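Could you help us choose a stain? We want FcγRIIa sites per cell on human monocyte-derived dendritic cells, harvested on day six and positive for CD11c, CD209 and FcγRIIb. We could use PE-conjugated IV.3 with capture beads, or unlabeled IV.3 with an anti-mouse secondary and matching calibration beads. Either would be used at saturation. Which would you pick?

Both methods push an antibody to full occupancy on cells bearing two similar proteins. Under that pressure, weak binding to the wrong one can become substantial. I suspect IV.3 would count some of your FcγRIIb as FcγRIIa, inflating either result, although findings vary between labs and your cells need their own test.

Pick the direct conjugate. The cure is to cover IIb with another antibody, which a secondary might also detect.

In every measurement tube, give cold cells in azide buffer a validated Fc block, then 10 µg/mL unlabeled aglycosylated 2B6 for about 15 minutes. Leave it in when you add IV.3-PE. Confirm that this brings blood B cells close to background and spares monocytes, then run dendritic cells with and without 2B6 to estimate the error avoided.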